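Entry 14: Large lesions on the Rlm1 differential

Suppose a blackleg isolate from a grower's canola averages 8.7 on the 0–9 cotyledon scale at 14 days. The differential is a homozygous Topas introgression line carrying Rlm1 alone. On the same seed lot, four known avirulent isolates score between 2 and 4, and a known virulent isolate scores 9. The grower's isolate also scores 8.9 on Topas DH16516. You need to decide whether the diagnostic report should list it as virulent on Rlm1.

Read this result at face value. High scores mislead when the host's genetic background weakens the resistance response, as happens for Rlm1 in a doubled-haploid Quinta line and for LepR1 and LepR2 in Westar-derived lines. On those plants, some avirulent isolates reach 7 or more even while another behaves well as a control. A high score on such a line, or on an unvalidated one, needs a retest in a strongly responding background.

Here the gene is already in Topas, which responds strongly, and the seed lot separates several known avirulent isolates from a virulent one. Make the routine checks and proceed.

1. Confirm from the tray records that the sample and the reference isolates went onto the same seed lot. Here they share one homozygous, single-gene stock.
2. Review the references. Avirulent isolates should score roughly 2–5 on this line, and virulent ones generally exceed 8. All five behave as expected.
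3. Confirm that the mean includes every lesion at 14 days. With eight seedlings and four wounds on each, that is 32 scores per line.
4. Check the sample on the susceptible parent, Topas DH16516. A mean that did not exceed 8 would call for a repeat with fresh inoculum. At 8.9, the inoculum is adequate.
5. Read the Rlm1 line. A resistant reaction means avirulence, full disease means virulence, and an intermediate score stays unresolved. A mean of 8.7, almost level with the parent, is full disease.

A clear result on a validated single-gene line needs no second background, so sowing another Rlm1 cultivar would only delay the answer. Nor do you need to know what change in the fungus lies behind the reaction. Keep the wording to what was measured, because cotyledon scores do not establish how the grower's adult crop will perform.

Report the isolate as virulent on Rlm1 in the cotyledon test.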